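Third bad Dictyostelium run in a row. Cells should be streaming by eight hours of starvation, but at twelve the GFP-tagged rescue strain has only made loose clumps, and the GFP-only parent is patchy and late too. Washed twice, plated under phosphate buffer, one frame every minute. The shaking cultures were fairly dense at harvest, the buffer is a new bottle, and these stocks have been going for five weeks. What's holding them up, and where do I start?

My best bet is the state of the cells: overgrown at harvest, and from stocks that have been going too long. Since the parent is late too, look for a shared cause before blaming the rescue construct.

1. Dense cultures develop poorly and unevenly once they approach stationary phase. Keep them below about 4 million cells/ml for several days, and harvest at 1 to 3 million.

2. Five weeks is long enough for development to deteriorate. Thaw both strains today, and replace them every three to four weeks.

3. Imaging every minute may be doing harm, as starving cells are sensitive to blue light. Follow streaming with dim transmitted light, take GFP every five to ten minutes, and check that the stage stays near 22°C.

4. The buffer could be wrong, especially if the failures began with that bottle. Check that the pH is about 6.1 to 6.5, or make fresh development buffer with 10 mM phosphate, 2 mM magnesium chloride and 0.2 mM calcium chloride.

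While the thaws recover, dilute your current parent and give it two or three days in log phase. Plate it in both the suspect and fresh buffer, alongside dense-culture cells in fresh buffer, and leave those dishes in the dark at 22°C. Put a duplicate of the log-phase, fresh-buffer dish on the microscope. Use about 100,000 cells per square centimetre throughout, since sparse plating also delays streaming, and look at six, eight and ten hours.

If only the dense cells, suspect buffer or imaged dish lag, you have your cause. If everything is late, suspect the stocks. Should fresh thaws also struggle, check their growth and your batch of medium, and try pulsing with 50 to 100 nM cAMP every six minutes for four to five hours before plating.

Judge the rescue only once the parent streams on time. If it still lags, run unfilmed dishes of both strains alongside the movie, since identical imaging could stress one strain more than the other. If the gap closes in those dishes, cut the light further and recheck the stage temperature. If it persists, check expression, since too much or too little can prevent full rescue.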